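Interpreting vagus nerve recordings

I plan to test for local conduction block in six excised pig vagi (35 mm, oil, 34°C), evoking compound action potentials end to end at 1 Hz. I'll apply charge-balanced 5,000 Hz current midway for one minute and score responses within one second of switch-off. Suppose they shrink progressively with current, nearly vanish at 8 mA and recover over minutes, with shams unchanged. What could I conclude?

Picture the nerve with our stimulus at one end, our recording at the other and the 5,000 Hz electrode in between. We score after switch-off, so we are measuring an effect that outlasts the current, free of its electrical artefact.

Could the current make axons fire and cancel our test impulses by collision? It can certainly evoke firing, especially at onset. But even a slow fibre conducting at roughly 0.5 m/s clears the whole 35 mm in 70 ms. To explain recovery over minutes, we would need intense firing to continue for minutes with the current off, which is unlikely.

Fatigue is the more serious version, because repeated firing can slow conduction and raise thresholds along the nerve, particularly in C fibres. To explain our result, though, it would have to silence or disperse nearly the whole response. Kilohertz firing tends to be most sustained around or below block threshold and to shrink towards an onset burst above it. Fatigue may contribute, but steadily deepening suppression ending in near silence fits a lingering effect at the electrode better.

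We should also consider heating or electrode damage, since oil carries heat away poorly. Charge balance limits electrochemical effects, and recovery argues against destructive injury. Heat block would need a rise of roughly ten degrees from 34°C, sustained well after switch-off, and such a small heated segment should cool fairly quickly.

We can therefore conclude that one minute of 5,000 Hz current produces a current-dependent, reversible suppression of conduction in the recorded fibres, nearly complete at 8 mA, with unchanged shams excluding rundown. Local block that persists after switch-off is the likeliest reading. The location is inferred, and we could confirm it by showing preserved conduction in a segment that does not cross the electrode. These recordings do not measure block while the current is flowing.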